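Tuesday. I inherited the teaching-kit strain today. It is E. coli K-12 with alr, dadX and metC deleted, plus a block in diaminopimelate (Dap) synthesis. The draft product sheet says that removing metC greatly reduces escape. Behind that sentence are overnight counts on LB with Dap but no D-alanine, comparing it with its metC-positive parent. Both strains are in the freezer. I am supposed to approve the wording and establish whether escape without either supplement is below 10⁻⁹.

I can't approve it from LB alone. Both requirements concern the wall, and a barely self-sufficient cell probably ruptures there before I can see a colony. With osmoprotection, D-alanine escape might be an order of magnitude higher, and the two strains might look alike. That would undo the very sentence I'm checking.

The first job is therefore protective agar. I'll combine equal volumes of two separately autoclaved stocks: 75 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM magnesium sulfate. Fresh LB will run beside it.

Each base needs complete plates for viable counts, with 200 µg/mL D-alanine and 50 µg/mL Dap, plus both single omissions and the double omission. Nobody checked Dap after removing metC, although that deletion can bring up more slow Dap escapees. Any future deletion or host change will need the full set again.

I'll grow six independent cultures per strain, wash them, and use each suspension on both bases. Overnight is too short, so they stay at 37°C until the counts flatten. Candidates get restreaked on their own selective medium, since an LB check could discard exactly the cells I'm looking for.

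For each base, I'll divide confirmed escapees by viable cells plated. Blank plates give a 95% upper bound of 3/N, so N must exceed 3 × 10⁹. I'll aim for 10¹⁰ cells spread over multiple plates. The sheet will give frequencies and strain ratios with confidence intervals, and its claim will follow the worse medium. Meanwhile, the draft must say that the improvement may shrink or vanish under osmoprotection.

Multiplying the old counts by ten won't do. Few strains support that figure, and nutrients could explain some of the gap. Nor would a tie make the deletion worthless, because methionine in rich agar represses metC. I'll check persistence separately under the kit's actual use and disposal conditions.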